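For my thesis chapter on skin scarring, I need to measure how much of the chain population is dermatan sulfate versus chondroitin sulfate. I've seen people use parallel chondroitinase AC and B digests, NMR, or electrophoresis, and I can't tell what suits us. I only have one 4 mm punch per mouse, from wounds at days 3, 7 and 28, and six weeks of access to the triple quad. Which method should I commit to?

Commit to parallel enzyme digests with disaccharide LC-MS/MS. One punch gives ample material, whereas NMR needs far more and electrophoresis separates hybrid chains poorly. Because both types of unit occur within one chain, report the proportion of dermatan-type disaccharides rather than of chains.

I'd run it this way:

- Remove the scab consistently, then defat, dry and weigh each punch. Digest overnight with pronase at about 2 mg/mL and 50 °C, and heat-inactivate.
- Treat with nuclease, since early wounds are rich in DNA, which copurifies with the chains and can inhibit chondroitinase ABC. Then purify by anion exchange and desalt on 3 kDa filters.
- Split into four equal portions for chondroitinase ABC, AC, B and a reserve. Start with 10 to 20 mU overnight in each enzyme's recommended conditions, including calcium for B.
- Add an internal standard, label with 2-aminoacridone, and run on C18 with negative-mode MRM. Calibrate each disaccharide separately because responses differ, and confirm separation of the 4-sulfated and 6-sulfated isomers.

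Use B yield divided by ABC yield as your dermatan measure, with AC as the complementary check. AC plus B may fall short of ABC because mixed stretches leave larger fragments, so report that gap. Give amounts per punch and per dry weight as well.

Watch for hyaluronan, which is abundant in early wounds and is also cleaved by AC and ABC. Its disaccharide has the same mass as unsulfated chondroitin's, so resolve them chromatographically or day 3 will look falsely chondroitin-rich.

Work out the extraction on spare skin before your access starts, and check enzyme specificity on commercial standards. Allow two weeks for validation, three for samples and one for repeats, mixing time points within batches and including unwounded skin.

If the instrument falls through, the same labelled digests can be read by fluorescence HPLC. Add gel electrophoresis of AC-digested reserve material only if you also want the length of the dermatan blocks.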